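Dear colleague,

A short catheter tube implanted under a mouse's skin becomes plugged with tissue. An antibiotic can then appear powerless against the bacteria inside, although it works when the tube is split lengthwise beforehand. The plug probably keeps the drug out.

Something similar may happen when proteins clumped on beads are digested for identification. A cool overnight digestion finds fewer than a brief hot protocol, possibly because the clumps stay closed to the enzyme. Both readouts seem limited by access. Now to your plan.

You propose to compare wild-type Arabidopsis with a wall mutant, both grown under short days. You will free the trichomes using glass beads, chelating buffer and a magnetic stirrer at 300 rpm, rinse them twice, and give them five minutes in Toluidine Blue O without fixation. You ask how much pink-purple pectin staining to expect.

Very little, even in the wild type. Your dye stands where the drug and enzyme did, outside an enclosure. Five minutes is enough after vortexing, which probably injures trichomes, but most stirred ones remain transparent or faint. You might decide that the buffer had removed their pectin, and miss any real difference in the mutant.

You need neither cutting nor heat, since stirred trichomes become pink-purple in about an hour at room temperature. Mix 20 µL portions of suspension and 0.02% dye, and leave them dark for 60 minutes. Include vortexed trichomes to check the dye, and lengthen the incubation for both genotypes if many cells stay pale.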